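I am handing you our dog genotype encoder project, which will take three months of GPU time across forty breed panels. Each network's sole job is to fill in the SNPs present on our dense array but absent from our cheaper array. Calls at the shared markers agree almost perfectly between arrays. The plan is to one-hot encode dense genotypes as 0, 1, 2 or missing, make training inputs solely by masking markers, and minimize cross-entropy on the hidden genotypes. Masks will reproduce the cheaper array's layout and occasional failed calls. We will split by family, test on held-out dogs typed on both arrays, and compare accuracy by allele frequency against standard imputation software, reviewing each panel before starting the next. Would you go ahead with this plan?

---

The central issue is whether masked dense genotypes resemble the inputs each network will receive in use. They would not if the cheaper array called shared markers differently, but those calls agree almost perfectly. Uniform random masking would also create a mismatch by leaving nearby markers visible that the cheaper array never supplies. Here the masks reproduce its layout and failed calls, so that objection falls away too.

Training solely by masking gives a network no practice at correcting wrong genotypes. That would matter for an error detector, but the sole job is to fill absent markers from reliable observed ones. Adding artificial miscalls would address a problem the stated concordance makes negligible. Any remaining platform difference should show up in the test on dogs actually typed on both arrays.

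Inflated accuracy is the next candidate. Dog breeds are known to carry long shared haplotypes, and close relatives could make a test too easy. Splitting by family addresses that, while the haplotype sharing that remains across a breed is the legitimate signal on which imputation depends. Cross-entropy could also reward a network for mostly guessing the common genotype at rare variants. Comparison with standard software within allele frequency classes is the appropriate way to expose that weakness.

The encoding discards no information supplied by the genotype calls, since they are already unphased, and missing has its own category, so it cannot be confused with a homozygote. Conventional software may still exploit haplotypes better, especially in small breed panels. That is a real possibility, but it is an outcome the benchmark measures. Because each panel is reviewed before the next begins, poor performance would become visible long before three months of GPU time had been spent.

None of these objections exposes a gap. Confidence is high that the design will give a trustworthy measure of performance, although whether the networks will beat established software remains open. The project should go ahead as written.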